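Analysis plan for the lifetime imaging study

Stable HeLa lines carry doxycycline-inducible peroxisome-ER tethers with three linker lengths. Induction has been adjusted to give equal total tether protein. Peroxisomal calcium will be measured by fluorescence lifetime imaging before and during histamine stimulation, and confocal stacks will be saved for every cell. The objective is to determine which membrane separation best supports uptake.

Every tether, and a non-bridging control, will be compared both after ACBD5 depletion and after control siRNA. Intact native contacts can make constructs look alike despite unequal capacity to restore uptake. The primary test will be the construct-by-depletion interaction, with independent siRNA transfections as replicates. Immunoblotting and tracking of unstimulated peroxisomes will verify depletion and detachment at 72 hours.

Equal induction does not isolate separation, because linkers can alter targeting and redistribute peroxisomes. From each stack, we will extract peroxisomal tether intensity, its share of total signal, and peroxisome distance from the nucleus. We will repeat the primary test within the intensity and distance ranges common to all lines. If none exist, we will state that spacing cannot be separated from localization.

Calibrated baselines, peaks and rises will be reported alongside cytosolic measurements. Because prior evidence is sparse and matching is unproven, a pilot will assess overlap and effect size.

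Differences will be labeled construct effects unless electron microscopy demonstrates distinct gaps with comparable targeting, position, contact extent and cytosolic responses.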